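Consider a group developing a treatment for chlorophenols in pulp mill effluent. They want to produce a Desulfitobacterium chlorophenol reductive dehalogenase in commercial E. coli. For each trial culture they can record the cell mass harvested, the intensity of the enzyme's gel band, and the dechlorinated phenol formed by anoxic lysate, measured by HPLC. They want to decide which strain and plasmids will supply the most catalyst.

The standard choice is T7 expression in BL21(DE3), judged by band intensity, but a gel counts working and empty protein alike. Only folded molecules holding cobalamin and two [4Fe-4S] clusters contribute to the HPLC peak.

Let E be enzyme per amount of cells, f the fraction fully assembled, and k its turnover rate. While the reaction remains linear over time t,

product per amount of cells = E × f × k × t.

Strong expression raises E, but gains nothing if assembly lags and f falls. Product per amount of cells is therefore the quantity to maximize.

1. Start with trc in DH5α. This host can give severalfold more activity than BL21(DE3). Slower synthesis may favor assembly, although the promoter's separate contribution is unknown.
2. Raise f by adding the B12 uptake genes btuCEDFB on high-copy pRSFDuet. Although the vector is nominally T7-driven and DH5α lacks that polymerase, expect roughly twice the cobalt loading and activity. Background transcription is a plausible but unproven explanation.
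3. Supply the cofactors. Grow aerobically in rich medium, adding 1 µM hydroxocobalamin at OD600 0.4–0.6. At 0.8–1.0, chill, purge with nitrogen and add iron and cysteine. Induce overnight at 15 °C with 1 mM IPTG, and exclude oxygen from then on.
4. Verify the ranking, which rests on little evidence. Using a known enzyme, compare hosts with identical plasmids, and the helper with its empty vector. Drive the assays with titanium(III) citrate and methyl viologen.
5. Purify the target and calculate occupancy = moles of cobalt ÷ moles of enzyme. Complete assembly requires one cobalt, eight irons and eight acid-labile sulfides.
6. Since specific activity scales with f × k, divide it by occupancy to estimate the activity of cobalamin-loaded enzyme. A constant quotient across conditions suggests that loading explains their differences.

Occupancy varies widely between enzymes, so measure each. If a strain engineered for iron-sulfur assembly becomes available, give it priority.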